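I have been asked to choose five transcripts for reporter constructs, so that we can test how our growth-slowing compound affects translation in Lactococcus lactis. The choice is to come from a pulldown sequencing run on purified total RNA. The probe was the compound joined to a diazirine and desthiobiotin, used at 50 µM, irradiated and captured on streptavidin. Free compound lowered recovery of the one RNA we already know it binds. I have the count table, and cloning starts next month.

I can't trust this ranking yet. Desthiobiotin or its linker seems to touch RNA weakly, and irradiation fixes those contacts, potentially burying real targets. Successful competition doesn't exclude that background. I'll repeat the crosslinking with a small alkyne probe and click on desthiobiotin azide afterwards, accepting that about half the material may be lost. I'll sequence triplicates against a matched ligand-free diazirine-alkyne and clone only enriched transcripts that free compound displaces. The evidence for this is narrow, so I'll first check by RT-qPCR that our known target outstrips two unrelated RNAs.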